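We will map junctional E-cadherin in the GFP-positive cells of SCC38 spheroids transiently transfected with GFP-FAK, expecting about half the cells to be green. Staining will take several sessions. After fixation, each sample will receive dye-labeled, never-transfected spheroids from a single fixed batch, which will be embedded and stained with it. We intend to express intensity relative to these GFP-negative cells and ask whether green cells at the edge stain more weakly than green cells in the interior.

**Choice of reference.** Negative cells make a misleading baseline when they have been through GFP-FAK transfection and grown in the same spheroid as expressing cells. Such cells have weaker E-cadherin than control cultures and account for most of the detachment. Our reference cells are never transfected and join the sample after fixation. They cannot have expressed the construct or responded to cells that did, so they can serve as an ordinary staining standard.

**Measurement.** We will identify reference cells by their dye, since lack of GFP alone would also select cells within the test spheroids. Green cells will be classed as interior or edge, and all images will be acquired with identical settings. After subtracting background, we will divide each green cell's junctional intensity by the median for interior reference cells on the same slide.

**Comparison.** For each independent transfection, we will subtract the mean normalized interior value from the mean normalized edge value. We will report the average difference and its confidence interval, using the added cells as the reference throughout.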